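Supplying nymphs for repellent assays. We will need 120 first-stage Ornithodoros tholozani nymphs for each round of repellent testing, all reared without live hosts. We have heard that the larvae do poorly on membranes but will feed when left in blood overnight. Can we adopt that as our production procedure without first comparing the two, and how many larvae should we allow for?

Yes, adopt it under the conditions below. Immersion has sustained successive generations of this species, albeit from one source population. Poor larval feeding on membranes is a matter of bench experience, and immersion is not proven superior, but supplying an assay only requires a procedure that works.

1. Store larvae in the dark at 25°C and 80% relative humidity until 14–32 days after hatching. Using younger ones would need a separate check.
2. Obtain heparinized bovine blood no older than a week. It must be PCR-negative for Borrelia, because these ticks can transmit it.
3. Add five larvae to 100 µL of blood in each 1.5 mL conical tube. This is the essential step, since it lets them feed without piercing anything. Scale up by adding tubes, as larger groups would need checking.
4. Stand the tubes in a 35°C water bath overnight. Log the hours so that rounds can be repeated consistently.
5. Draw off the blood, wash three times with phosphate-buffered saline to clear the residue, and dry the larvae on tissue.
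6. Return engorged larvae to storage conditions, one per tube so that each moult can be traced. Make two air holes in each lid and cover them from inside with breathable tape.
7. Offer unfed larvae another meal after a week, since they may still contribute nymphs.
8. Record engorgement, deaths and moults per larva exposed. Mortality should average less than one in ten, but a living larva is not necessarily a future nymph.
9. Use the first few tubes to set the batch size, dividing 120 by the fraction that moult. If that fraction were one half, you would need 240 larvae, plus replacements for breeding stock.
10. Feed nymphs and adults kept for breeding through Parafilm, which works for those stages.

Begin production by immersion, and book the assays according to moulting yield.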